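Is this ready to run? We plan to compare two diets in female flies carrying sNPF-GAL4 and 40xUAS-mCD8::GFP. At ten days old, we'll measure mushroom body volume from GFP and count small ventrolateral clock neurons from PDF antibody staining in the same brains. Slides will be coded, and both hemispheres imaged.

Best answer: A peptide driver alongside a cell count raises the question of incomplete labeling. Cells that a marker misses drop out of the tally, but only if that marker decides what gets counted.

It would matter if you counted clock cells by GFP. One sNPF-GAL4 line shows about zero small ventrolateral or dorsolateral neurons per female hemisphere, and under 0.5 of each in males, against the four and two on peptide maps. Your count comes from PDF antibody, which finds the cells regardless of GAL4, and the GFP serves only for the mushroom bodies, which label reliably. Run it as written, distinguishing small from large PDF cells as usual.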